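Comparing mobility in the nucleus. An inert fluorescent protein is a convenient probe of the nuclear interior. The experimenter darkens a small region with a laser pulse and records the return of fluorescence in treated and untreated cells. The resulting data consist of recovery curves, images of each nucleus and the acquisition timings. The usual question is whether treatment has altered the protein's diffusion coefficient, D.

A change in fitted D need not mean that most molecules changed speed. Slow molecules bleach deeply, so even a few percent can pull down a one-component estimate. Whether free fluorescent protein has such a pool is disputed and must be checked in your cells. Simulate diffusion with the actual bleach duration and imaging delay, fitting one component to each condition first. Average the residuals across nuclei and examine the earliest frames. Add a slow pool only if it removes a reproducible mismatch, then compare the fast D and slow fraction separately.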